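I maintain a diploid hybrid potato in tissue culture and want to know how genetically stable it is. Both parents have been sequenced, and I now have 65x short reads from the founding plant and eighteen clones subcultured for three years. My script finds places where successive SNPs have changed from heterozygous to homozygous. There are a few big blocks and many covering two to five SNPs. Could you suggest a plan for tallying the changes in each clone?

Your tally will depend mostly on whether those small blocks are real. A misaligned set of reads can make several adjacent heterozygous sites look homozygous, even at high coverage, and across a whole genome such mistakes can outnumber true changes.

1. Restrict the analysis to SNPs heterozygous in the founder and callable in every clone, and inspect depth for deletions.
2. Provisionally count a block only if ten or more consecutive SNPs match one parent. Do this before joining neighboring blocks. Leave smaller ones uncounted and unexplained unless independently confirmed.
3. Test that threshold, since it rests on limited experience in yeast. There, the check is to sequence all four haploid spores of a tetrad. For potato, Sanger sequence blocks across a range of SNP counts, including the founder to show that your primers amplify both alleles.
4. Calculate the fraction still heterozygous at each count, and set the threshold where failures stop and stay absent. Thirty independent blocks without a failure bound the error near 3/30, or 10%, at 95% confidence.
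5. Give tallies at several thresholds, listing verified small blocks separately.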